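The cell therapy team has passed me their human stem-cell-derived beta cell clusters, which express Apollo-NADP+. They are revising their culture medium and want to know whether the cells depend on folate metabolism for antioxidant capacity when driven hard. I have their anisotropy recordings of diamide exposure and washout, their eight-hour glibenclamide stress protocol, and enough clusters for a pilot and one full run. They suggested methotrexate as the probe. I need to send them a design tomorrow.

First I must separate the two clocks: the stress runs its full eight hours, while methotrexate gets only the closing hour. I want the cells to adapt before I interfere. Adaptation seems to involve making more NADP+ and using folate cycling to reduce it. Long methotrexate exposure could suppress the first part through NAD kinase, leaving a normal-looking trace, and I would wrongly tell the team that folate is dispensable.

I also have to pick the right readout. Leftover NADP+ holds anisotropy down, so I'll calculate the washout plateau minus each cluster's baseline. A more negative value than in stressed vehicle controls is what I am looking for, even with matching half-times. My fits must allow recovery to stop short.

I can't assume that intervals from fish suit human clusters. The pilot will therefore compare late and continuous methotrexate across a few stress durations, with unstressed clusters alongside. If a deficit appears, I'll try LY345899 as a second inhibitor. The NAD kinase link is unproven, so I'll reserve material for measuring NADP pools.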